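A dose of biotin frees a fluorescent protein from its tether, letting microscopists time its journey through the cell. After long starvation, this reporter can lag while other assays show normal transport, possibly because release itself slows. More cargoes on the same tether cannot settle the matter.

In mouse genotyping, blots and sequencing can both approve a gene replacement that has left a normal copy beside the mutant one. Both are fooled because the other chromosome supplies normal sequence anyway. In each case, the backup inherits the first test's flaw.

We look for this when reviewing patch-clamp bookings such as the following.

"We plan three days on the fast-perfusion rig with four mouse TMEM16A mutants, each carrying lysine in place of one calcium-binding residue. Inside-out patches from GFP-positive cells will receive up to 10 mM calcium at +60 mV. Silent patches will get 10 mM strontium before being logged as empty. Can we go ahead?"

Here the confirmation is recognised in the same way as the original stimulus. Strontium, another hard, oxygen-preferring ion, amounts to a second cargo on the same tether. It suffers from the same mutations as calcium, so your most impaired channels could go uncounted, like the hidden gene copy.

Please add the activator that best withstands these mutations, without judging it by wildtype potency. Cadmium has a wildtype EC50 near 1 mM, against calcium's 1 µM, yet opens mutants that both your solutions miss. You need not introduce a cysteine.

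Bring 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, with no EGTA, and perfuse it last. Include washout and untransfected controls. Log complete silence as "inconclusive", and a response to cadmium alone as "channels present, calcium activation impaired".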